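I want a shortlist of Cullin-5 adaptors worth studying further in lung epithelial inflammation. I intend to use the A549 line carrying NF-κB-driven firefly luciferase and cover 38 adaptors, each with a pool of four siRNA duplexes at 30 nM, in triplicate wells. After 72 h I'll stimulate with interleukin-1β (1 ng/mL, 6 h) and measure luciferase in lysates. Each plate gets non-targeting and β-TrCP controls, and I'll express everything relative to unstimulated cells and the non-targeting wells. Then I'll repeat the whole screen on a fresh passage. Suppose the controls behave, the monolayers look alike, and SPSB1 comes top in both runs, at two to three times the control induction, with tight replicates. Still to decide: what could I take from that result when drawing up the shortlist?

A two- to threefold rise after knockdown is what would be expected if SPSB1 normally restrains IL-1β-driven NF-κB activity. Working controls show that transfection and the reporter respond properly, and the repeat on a fresh passage makes chance an unlikely explanation.

The main alternative is that one duplex silences other transcripts through its seed sequence. NF-κB has many negative regulators, and an off-target effect would repeat just as faithfully as a true one, so tight replicates cannot exclude it. Pooling reduces each duplex to about 7.5 nM if 30 nM is the total, which softens such effects without abolishing them. They can reach twofold, so this is a real limit on claiming that SPSB1 is responsible. However, nothing here points to it in particular, and it applies to every pool in the screen. To change the shortlisting decision, it would have to make the top reproducible hit no better a prospect than the adaptors that did nothing, which is implausible.

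A second concern is that fold induction can rise because the unstimulated signal falls, or that unequal cell numbers distort a single-luciferase readout. Similar monolayers make a two- to threefold difference in cell number unlikely, and the raw readings already collected will show whether the stimulated signal itself rose.

SPSB1 should therefore head the shortlist as a candidate negative regulator of IL-1β-induced NF-κB activity in A549 cells. The follow-up is to test the four duplexes separately against measured knockdown, confirm by rescue or an independent knockout, and examine an endogenous output such as IL-8. The screen does not yet show that the effect requires Cullin-5 or holds in primary airway cells, and adaptors that scored negative are not excluded, since their knockdown was not verified.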